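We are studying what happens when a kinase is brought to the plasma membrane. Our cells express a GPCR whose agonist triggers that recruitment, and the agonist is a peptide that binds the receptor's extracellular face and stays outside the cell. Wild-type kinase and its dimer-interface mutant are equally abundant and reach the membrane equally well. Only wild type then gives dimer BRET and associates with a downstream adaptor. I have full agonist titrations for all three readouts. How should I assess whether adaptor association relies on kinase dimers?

The standard comparison of mutant and wild type will serve you well. Extra affinity measurements become necessary when the compound binds the mutated kinase itself, since an altered interface can loosen binding in the drug pocket and mimic a need for dimers. Your peptide acts outside the cell on a separate, unaltered receptor. Equal membrane recruitment also shows that the stimulus reaches both versions of the kinase.

Start by subtracting the unstimulated baseline from each titration. Plot recruitment, dimerization and adaptor association in separate panels, with both constructs on the same scale. Fit an EC50 and maximum wherever there is a real response, and describe flat mutant curves as showing no detectable response over the tested range. Then compare adaptor signals across independent experiments at an agonist dose that gives maximal recruitment.

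A mutant that arrives normally but neither dimerizes nor engages the adaptor supports dimer dependence at a step after recruitment. You can write it up that way with the data you have.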